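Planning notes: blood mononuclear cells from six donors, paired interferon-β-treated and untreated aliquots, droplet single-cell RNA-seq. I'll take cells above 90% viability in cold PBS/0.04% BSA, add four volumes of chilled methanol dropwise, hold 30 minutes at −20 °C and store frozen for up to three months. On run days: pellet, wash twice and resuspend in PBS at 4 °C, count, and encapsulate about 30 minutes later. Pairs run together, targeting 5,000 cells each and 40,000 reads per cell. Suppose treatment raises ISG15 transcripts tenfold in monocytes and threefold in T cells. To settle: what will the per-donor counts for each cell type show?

Let's follow an ISG15 transcript. We start with ten times more in treated monocytes and three times more in treated T cells. Methanol precipitates it with the cell's proteins, and in the freezer it should keep well. But methanol also opens the membranes, including those separating RNases from cytoplasmic RNA, and it does not permanently inactivate those enzymes.

Next we return the cells to PBS. The RNases, plentiful in monocytes and any contaminating granulocytes, now have water, access and no inhibitor. Two washes, counting and the wait give them roughly an hour. Cold slows them, but a single cut can separate a transcript's identifying sequence from its poly(A) tail. Fragments can also escape the permeable cells, leaving with the washes or becoming ambient RNA. Our initial viability tells us nothing about this stage.

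In the droplet, we count only what remains capturable. Could pairing rescue the ratios? It could if losses were modest and equal, but here we expect severe losses that vary among cells and tubes. Monocytes may fail quality filters, and surviving cells may be hard to identify. Extra reads cannot restore those molecules.

So we should expect poor cDNA yields and sparse counts, without dependable tenfold and threefold differences per donor, although some induction may remain visible. We should instead rehydrate in cold 3× SSC with BSA, RNase inhibitor and DTT, work quickly, and load only a few microlitres of concentrated cells so that citrate does not inhibit reverse transcription. Before fixing all six donors, we should compare one pair with fresh cells, checking RNA integrity after rehydration.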